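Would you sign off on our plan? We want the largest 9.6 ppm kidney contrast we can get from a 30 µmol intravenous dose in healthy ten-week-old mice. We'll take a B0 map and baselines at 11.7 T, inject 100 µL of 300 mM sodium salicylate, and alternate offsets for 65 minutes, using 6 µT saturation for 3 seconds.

The acquisition is fine, but the plan assumes that the best molecule to observe is also the best one to administer. Getting to an organ and giving a signal there are separate properties. A masked form can be better at the first and, if unmasked quickly, lose little on the second.

Aspirin is salicylate with its phenolic group masked, and mouse esterases expose it within minutes. By leaving it out, you would probably record about 5% and mistake that for your maximum.

Add an aspirin DL-lysine arm before committing. Its kidney contrast climbs sooner and reaches roughly 15%, perhaps through more efficient delivery, though that figure rests on few animals. Make a fresh 98 mg/mL solution in sterile water, so that 100 µL supplies the same 30 µmol, and check tolerance of this large dose. Compare the arms at their shared peak, 30–40 minutes after injection, and keep the stronger.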